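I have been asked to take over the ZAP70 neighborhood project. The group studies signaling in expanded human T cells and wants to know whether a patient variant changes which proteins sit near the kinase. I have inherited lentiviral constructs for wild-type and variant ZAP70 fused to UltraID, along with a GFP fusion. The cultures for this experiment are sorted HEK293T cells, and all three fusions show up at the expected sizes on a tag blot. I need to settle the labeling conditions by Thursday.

My first thought is 50 µM biotin for 10 minutes. Is there any reason to depart from that? I know it can leave a blank blot in primary human T cells that have been activated and expanded. For those I would begin at 500 µM for 16 hours in their normal medium. But that difficulty goes with the cells carrying the enzyme. ZAP70 is a T cell protein, yet my fusions are in HEK293T, where the short pulse ordinarily works. An overnight incubation would collect neighbors over many hours and could add background for no benefit.

So I will give each culture 50 µM biotin for 10 minutes at 37°C, chill it, wash thoroughly and lyse. I will run both ZAP70 fusions, the GFP fusion and untransduced cells, each with and without added biotin. On the streptavidin blot I want a clear rise with biotin and a bait pattern that differs from GFP. Once I have both, I can scale up and compare variant with wild type at matched expression.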